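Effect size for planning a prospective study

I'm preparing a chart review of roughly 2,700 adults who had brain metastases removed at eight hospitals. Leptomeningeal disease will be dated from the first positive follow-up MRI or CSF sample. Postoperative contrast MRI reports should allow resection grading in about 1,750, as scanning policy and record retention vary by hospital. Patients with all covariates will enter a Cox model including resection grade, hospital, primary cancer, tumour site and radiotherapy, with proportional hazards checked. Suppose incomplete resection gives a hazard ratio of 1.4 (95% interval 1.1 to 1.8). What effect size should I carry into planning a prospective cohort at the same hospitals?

You lose about 950 of 2,700 patients to missing grades, so selection deserves a look. Their having a different leptomeningeal risk would not itself bias the hazard ratio. Inclusion would have to depend on outcome beyond your covariates, and differently by resection grade. To create 1.4 from nothing, cases would need to be retained roughly 40% more readily after incomplete resection, relative to non-cases. That is unlikely when missingness mainly reflects scanning policy and record retention, and hospital is in your model.

Death will also remove many patients before leptomeningeal disease appears. This leaves the cause-specific hazard ratio usable, but limits how many events longer follow-up can buy. Your interval implies roughly 300 events if about 30% of resections are incomplete, or around one patient in six.

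I would carry 1.4 forward as your best estimate of the adjusted association at these hospitals. With that same split, 80% power at two-sided 5% needs roughly 330 events, or about 2,000 graded patients at similar follow-up, somewhat more if resection grade correlates with the covariates. Because the interval is wide, also cost a conservative scenario of 1.25, which needs roughly 750 events, and convert events to enrolment using cumulative incidence with death as a competing event.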